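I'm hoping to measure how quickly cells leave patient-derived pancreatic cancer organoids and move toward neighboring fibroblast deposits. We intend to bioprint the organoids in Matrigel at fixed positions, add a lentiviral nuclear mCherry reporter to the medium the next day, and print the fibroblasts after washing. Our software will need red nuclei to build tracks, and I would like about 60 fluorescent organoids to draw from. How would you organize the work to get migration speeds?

Your tracks depend on the reporter reaching printed organoids, so settle the ink first. In patient-derived triple-negative breast cancer organoids, set Matrigel all but prevents labeling from the medium, whereas a 1:1 blend with 0.5 wt% alginate microgels labels some nine in ten. That blend is my first choice, but its benefit is untested in your pancreatic line, so run a small pilot.

Mix packed, neutralized microgels with an equal volume of Matrigel at 4 °C. Print organoids in this and in pure Matrigel, keeping them near the medium, since deep placement stalls intestinal organoids. Set for 5–10 minutes at 37 °C and give both the same overnight dose. Include organoids transduced in suspension and others given no vector.

Count red organoids and also red nuclei within them, because unlabeled cells will leave no tracks.

If a gel labels well and holds its printed shape, use it throughout, printing 60 divided by its positive fraction. If only suspension succeeds, transduce before printing. If everything stays dark, check the vector and dose before booking the microscope.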